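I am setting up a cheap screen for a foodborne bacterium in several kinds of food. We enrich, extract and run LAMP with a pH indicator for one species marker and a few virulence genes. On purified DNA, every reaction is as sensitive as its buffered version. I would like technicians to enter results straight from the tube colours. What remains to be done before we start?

You still need to show that colour works for every gene in every food. Real extracts can leave one primer set making DNA but too little acid to turn the indicator, however well it performs on clean template. How much sensitivity is lost is poorly established, so measure it yourself.

1. Inoculate target-free portions in replicate with a tenfold series spanning 1 to 10,000 CFU, and follow your whole workflow.
2. Obtain three limits per gene: by colour, by gel of the finished tubes, and by buffered LAMP or qPCR on the same extracts. Keep opened tubes away from reaction setup. A ladder with unchanged colour means that the indicator missed product.
3. Mark genes for which colour does worse. Try longer incubation or a dye titration on weak positives, then revalidate and recheck the blanks.
4. Whenever the species marker is positive, have technicians send negatives for marked or untested genes to the independent assay, or label them unconfirmed.

Genes that match the reference in a given food can be entered directly, as you hoped.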